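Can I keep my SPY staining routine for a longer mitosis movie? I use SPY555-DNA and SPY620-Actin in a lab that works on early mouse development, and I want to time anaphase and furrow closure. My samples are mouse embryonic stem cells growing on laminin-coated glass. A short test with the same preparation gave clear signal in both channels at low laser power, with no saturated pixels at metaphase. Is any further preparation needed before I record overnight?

A hasty answer would borrow the acid Tyrode's step from embryo protocols and stress your cells for nothing. That treatment removes the zona pellucida from mouse zygotes, where it reportedly makes these two dyes label much more strongly and means that exposures need rechecking. Your cultured stem cells have no zona, so there is nothing to remove. Stain as you did before and use the settings from your test, since the preparation is unchanged. As with any long recording, keep an unstained well to check that the imaged cells divide normally.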